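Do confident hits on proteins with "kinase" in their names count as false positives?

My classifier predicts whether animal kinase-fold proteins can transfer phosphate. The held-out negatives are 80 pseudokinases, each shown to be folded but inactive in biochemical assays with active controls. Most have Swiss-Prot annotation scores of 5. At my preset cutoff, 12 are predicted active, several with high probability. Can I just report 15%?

Count all 12 as errors and divide by 80, which gives the 15% you propose.

You would have reason to hesitate if you had selected negatives by searching for entries without EC numbers or catalytic-activity annotations. That search admits real enzymes even at an annotation score of 5, and you would need to grade the entries on their other evidence and compare calls between grades. Your proteins were shown to be inactive experimentally, so that extra work is unnecessary. Neither a family name nor a confident prediction overrides the assays.

Keep your preset cutoff and give the counts with a 95% Wilson interval, which is roughly 9% to 24%. If several proteins are close orthologs, resample by ortholog group to get the interval instead. Also report sensitivity on held-out active kinases at the same cutoff, and cite the assay evidence for the negatives.

Finally, call the figure a false-positive rate on experimentally verified pseudokinases. They closely resemble active kinases, so it should not be presented as the rate for noncatalytic proteins in general.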